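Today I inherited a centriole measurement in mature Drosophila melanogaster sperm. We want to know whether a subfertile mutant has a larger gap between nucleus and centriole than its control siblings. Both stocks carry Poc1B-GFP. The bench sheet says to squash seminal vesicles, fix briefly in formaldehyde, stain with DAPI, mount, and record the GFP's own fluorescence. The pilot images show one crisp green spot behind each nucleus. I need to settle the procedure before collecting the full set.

A spot at the base of a mature fly sperm nucleus makes me ask what is producing the light. When it is a goat or donkey IgG secondary, the spot can be false, because most of those tested bind there without a primary. That is when VHH or chicken IgY detection is worth the trouble.

Here the light comes from GFP itself, and no antibody ever touches the slide. There is no IgG to stick, and Poc1B-GFP is a marker that persists in the mature centriole. I can take the spot as the centriole and follow the bench sheet.

1. I will collect males of the same age with the same transgene copy number, and keep them away from females for a few days so that their seminal vesicles fill.
2. I will dissect, squash, fix, stain with DAPI and mount both genotypes side by side. The squashing needs to be gentle and consistent, since force could pull heads from tails.
3. I will include a male without the transgene as the routine check on autofluorescence.
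4. I will acquire z-stacks at fixed, unsaturated settings and check the alignment of the two channels with multicolor beads, because an offset would distort a small distance.
5. With the filenames coded, I will measure from the basal edge of the DAPI signal to the nearest edge of the GFP spot, using one threshold rule throughout. I will skip tangled heads and tally sperm without a visible spot separately.
6. I will average the distances within each male and compare genotypes with males as the replicates, reporting the difference and its confidence interval.

I have no new detection reagent to order, so I can begin as soon as the males are ready.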